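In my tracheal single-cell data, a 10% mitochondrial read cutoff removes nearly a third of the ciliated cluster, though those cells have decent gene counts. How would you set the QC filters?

I would relax the cutoff. Ciliated cells are rich in mitochondria to power beating, so a flat 10% limit can remove healthy ones, and decent gene counts suggest that is happening here.

Start permissively, with a ceiling around 25 to 30% and at least 500 genes per cell, then remove doublets and cluster. Within each broad cell type, set the mitochondrial limit at the median plus three median absolute deviations, checking each sample separately. If you prefer a single threshold, about 20% is a reasonable start, adjusted from a plot of mitochondrial percentage against gene count. Damaged cells usually form a tail with high percentages and few genes.

Then inspect the cells you regain. Keep them if they mix with the other ciliated cells and have comparable UMI counts and Foxj1 and dynein expression. Drop groups distinguished mainly by low complexity or stress genes, and check for doublets carrying Krt5 or abundant Scgb1a1, since those can have good gene counts too. Judge whole clusters as well, because adaptive thresholds will pass a uniformly damaged one.

Finally, tabulate losses by cell type and condition, and run your main comparison under both filters. Uneven removal of ciliated cells can easily look like a differentiation phenotype.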